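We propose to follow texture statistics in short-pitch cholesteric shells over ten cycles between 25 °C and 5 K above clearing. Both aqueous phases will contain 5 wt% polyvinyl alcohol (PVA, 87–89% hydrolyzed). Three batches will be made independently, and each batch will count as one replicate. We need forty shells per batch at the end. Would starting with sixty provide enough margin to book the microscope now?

Reviewers often object that shells from one batch aren't independent, but your batch-level analysis answers that.

The margin assumes that losses are occasional accidents. Yet each cycle makes the liquid rebuild its order beneath the layer that protects it, and if that layer can't cope, all specimens share the weakness. It may be that parts of a stabilizer enter the liquid while it is disordered and are cast out afterwards, leaving unguarded patches, although this has not been tested.

In your formulation those parts would be residual acetate groups, and the danger comes on the first descent. Shells with 5 wt% of 80–89% hydrolyzed PVA can look healthy above clearing and still burst within seconds of becoming cholesteric. Twenty spares won't cover that, and you could have nothing left for cycle two.

Please specify at least 98% hydrolyzed PVA, at 5 wt% in both phases, dissolved at 90–95 °C. Either 98% at 13–23 kg/mol or 99+% at 85–124 kg/mol brings shells through the return. Adjust the texture analysis accordingly, since these grades show little or no anchoring change near clearing, and cooled shells have an irregular fan texture.

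Survival over repeated cycles hasn't been demonstrated even with these grades. Take a small sample through all ten, approaching clearing at about 0.3 K/min and counting intact shells before and after each. Divide forty by the fraction surviving, add a margin for batch variation, and book the microscope for that starting number.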